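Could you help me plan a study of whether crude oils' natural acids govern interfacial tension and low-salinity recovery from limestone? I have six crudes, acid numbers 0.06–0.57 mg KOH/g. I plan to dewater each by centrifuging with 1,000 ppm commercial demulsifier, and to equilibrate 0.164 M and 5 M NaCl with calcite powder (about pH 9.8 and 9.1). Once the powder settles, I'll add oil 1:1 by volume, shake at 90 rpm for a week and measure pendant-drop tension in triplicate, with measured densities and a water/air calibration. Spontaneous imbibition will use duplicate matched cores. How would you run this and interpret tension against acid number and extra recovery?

The dewatering step needs changing first. Commercial demulsifiers are surfactants designed to reach the oil–water interface and displace the crude's natural films. They work at tens of ppm, and much of your 1,000 ppm is likely to remain in the oil after centrifuging.

For scale, your acid numbers correspond to roughly 1–10 mmol of acid per kilogram, or about 300–3,000 ppm at a molecular weight of 300. You would be adding a comparable mass of material selected for strong interfacial activity. It could lower tension substantially, mask differences between crudes and alter limestone wetting. Equal dosing won't cancel this, because its partitioning depends on both the oil and the salinity. Triplicates and calibration would only give you precise measurements of the treated oil.

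Dewater by centrifugation alone, warming gently in sealed tubes if necessary, and check residual water by Karl Fischer titration. Measure acid and base numbers, asphaltene content and viscosity on that oil, and ask whether the samples received field chemicals. If one crude cannot be dewatered without additive, run a dose series on an easily separated crude to gauge the distortion, and analyse the treated sample separately.

Keep your week of equilibration, but measure the final brine pH, since extracted acids can shift it and acid ionisation affects tension. Use the equilibrated phases for densities and drops, with consistent temperature and drop age. Age the cores identically, imbibe in 5 M brine to a plateau, then switch to 0.164 M, with controls receiving fresh 5 M brine.

Plot tension against acid number for each brine, then control-corrected extra recovery against acid number and the tension change. Falling tension with rising acid number would support a role for acids, although six crudes cannot separate them from covarying components. Recovery that doesn't follow tension would point towards wettability, which contact angles can test. Run the study on demulsifier-free oils, because as planned, neither a trend nor its absence could be attributed to natural acids.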